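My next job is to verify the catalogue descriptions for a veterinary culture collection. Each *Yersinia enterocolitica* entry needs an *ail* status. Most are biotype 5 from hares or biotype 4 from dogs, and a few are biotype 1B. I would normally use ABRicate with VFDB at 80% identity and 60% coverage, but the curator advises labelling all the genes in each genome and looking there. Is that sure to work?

Yes, for biotypes 4 and 5 this is a working remedy. Annotation with Bakta 1.10.1, followed by scripted extraction, retrieves *ail* from carriers that ABRicate passes over.

Without it, I risk mislabelling entire shelves. At my usual cutoffs, with one VFDB release, the search drops *ail* wholesale in those biotypes and in 2/3. It goes on listing other virulence genes, so nothing would look wrong to me.

Biotype 1B lies outside the range where the miss and the recovery are established. That gives me no reason to trust the search there, so I will annotate those genomes too and include an independently confirmed 1B carrier to check the extraction.

I could go back to the quick search for a lineage once my unchanged pipeline found the gene in all its confirmed control carriers and left a non-carrier blank. For this catalogue, one more analysis step is affordable. I will annotate everything, extract *ail*, and store the method, versions, settings and control results with each entry.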